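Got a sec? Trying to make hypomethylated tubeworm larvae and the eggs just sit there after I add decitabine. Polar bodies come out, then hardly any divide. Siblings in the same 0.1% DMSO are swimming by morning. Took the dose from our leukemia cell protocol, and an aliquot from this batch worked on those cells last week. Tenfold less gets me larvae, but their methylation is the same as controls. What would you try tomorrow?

I'd try other inhibitors, since decitabine may have no usable dose in your embryos. It traps methyltransferase on DNA, and eggs loaded with maternal enzyme may suffer enough damage to stall immediately. That fits normal polar bodies, which need no DNA replication.

Split one fertilization among zebularine (10, 25, 50 and 100 µM), GSK-3484862 (around 5 µM) and matched DMSO controls. Zebularine can spare cleavage where decitabine blocks it, though tolerance varies by species and methylation may fall only a few percent. GSK-3484862 inhibits DNMT1 without being incorporated into DNA and may remove more with less harm. You'll need to confirm it works in your worm.

If you only have decitabine tomorrow, try the full dose, half, a quarter and DMSO alone, starting each at your usual time, at about eight cells, or at blastula. Dilute just before use and refresh every few hours if cultures are warm. If late addition rescues them, use the earliest tolerated start, since demethylation needs further divisions. If they stall whenever it goes in, the dose is too high. Also try your low dose with refreshing, and sample early, as the drug may have decayed and methylation recovered.

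Score cleavage, swimming and later survival, and freeze larvae for methylation. If you're measuring by ELISA, check with bisulfite sequencing or mass spectrometry, because it can miss a modest drop.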